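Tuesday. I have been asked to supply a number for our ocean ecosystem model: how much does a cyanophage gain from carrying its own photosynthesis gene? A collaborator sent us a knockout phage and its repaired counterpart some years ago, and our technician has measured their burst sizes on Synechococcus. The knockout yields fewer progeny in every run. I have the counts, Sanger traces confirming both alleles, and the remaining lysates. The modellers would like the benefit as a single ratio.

Pairs like this come from picking a mutant plaque, growing it, repairing the gene and picking again. Each pick can fix a stray mutation, and years of handling allow more changes or a swapped tube. Ours could differ in a dozen proteins and still give perfect Sanger traces. Every run would repeat those effects, and the model would credit them all to one gene.

So I need whole-genome reads from the remaining lysates first, without regrowing them. I'll align both sets to one reference, confirm the knockout's boundaries, and list substitutions, indels, large deletions, foreign DNA and unresolved repeats. Each variant gets a coding effect and a frequency, meaning supporting reads over total reads at that site. Middling frequencies would suggest a mixture.

The deciding question is whether the two share their near-fixed variants outside the repair. If only the edit separates them, I'll supply the ratio, allowing for effects on adjacent genes. Otherwise, we rebuild from one clone, resequence and remeasure, since the extras may or may not matter.

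Today I can only report a difference between two stocks, with other mutations not excluded.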